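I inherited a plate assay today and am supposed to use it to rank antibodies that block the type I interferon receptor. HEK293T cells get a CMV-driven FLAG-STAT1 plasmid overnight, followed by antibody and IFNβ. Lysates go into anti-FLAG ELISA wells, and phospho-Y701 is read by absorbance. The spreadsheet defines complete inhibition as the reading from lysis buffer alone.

The strong promoter catches my eye. Overexpressed STAT1 can be phosphorylated without receptor signaling, so a perfect blocker might look weak against buffer. Evidence is slim, and some systems show no such background, for reasons nobody has established. I will therefore pilot identically transfected parental and IFNAR1-knockout cells, with and without IFNβ, normalizing phospho-Y701 to total STAT1. I want clear parental induction and low, flat knockout readings. If knockout wells stay high, DNA-induced type I interferon cannot explain it, and I will switch to capturing endogenous STAT1 from untransfected cells.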